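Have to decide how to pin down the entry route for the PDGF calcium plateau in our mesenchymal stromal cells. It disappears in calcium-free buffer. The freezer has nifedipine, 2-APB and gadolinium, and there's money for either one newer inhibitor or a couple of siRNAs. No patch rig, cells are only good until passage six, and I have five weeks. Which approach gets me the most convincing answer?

Buy the siRNAs, one pool each against STIM1 and ORAI1. Store-operated entry is the likeliest route, and two knockdowns backed by gadolinium will convince more than another drug. You'll also need a non-targeting control, borrowed if necessary.

- In week one, order, expand your earliest passage, and add drugs onto the established plateau. Block by 1 to 5 µM gadolinium and 50 µM 2-APB fits Orai, though 2-APB alone proves little. Use HEPES buffer without phosphate, bicarbonate or EGTA for gadolinium, since they tie it up. Check for L-type entry with 50 mM KCl (replacing NaCl), and try 1 µM nifedipine only if cells respond. Record it alone first, since it raises calcium in some non-excitable cells, which could hide a block.
- In week two, transfect at 10 to 25 nM and check knockdown by qPCR or blot, aiming for at least 70%.
- In weeks three and four, image three independent transfections at 72 hours, ideally across donors. Give PDGF in calcium-free buffer, then restore 2 mM calcium. Run 1 µM thapsigargin the same way, if you have it, to confirm functional knockdown.

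That leaves a week for repeats. Reduced entry with intact release after both knockdowns is the result you want. If thapsigargin entry collapses but PDGF entry survives, suspect a receptor-operated route such as TRPC.

Choose the inhibitor only if your cells are known to transfect poorly or are already at passage five. I'd then use GSK-7975A at 10 µM and describe the entry as CRAC-like.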